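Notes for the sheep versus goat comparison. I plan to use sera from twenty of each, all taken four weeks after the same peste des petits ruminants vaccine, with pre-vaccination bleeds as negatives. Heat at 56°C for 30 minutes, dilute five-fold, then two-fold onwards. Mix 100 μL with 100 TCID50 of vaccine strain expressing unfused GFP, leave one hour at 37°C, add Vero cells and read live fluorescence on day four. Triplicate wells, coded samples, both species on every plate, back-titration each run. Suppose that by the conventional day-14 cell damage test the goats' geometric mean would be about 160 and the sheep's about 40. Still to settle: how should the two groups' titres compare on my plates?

Could the GFP virus distort the comparison? Unfused GFP leaves the H and F proteins, which neutralising antibodies recognise, unchanged. Reading fluorescence on day four could move endpoints somewhat relative to day-14 cell damage, but both species' sera meet the same virus, dose and cells on the same plates. To alter the ratio, the readout would have to favour one species' antibodies, and I see no reason why it should. Both expected means also sit comfortably above the starting dilution. The goats' titres should therefore be about four times the sheep's, or two doubling dilutions higher, with geometric means of roughly 160 and 40 and some overlap between individual animals.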